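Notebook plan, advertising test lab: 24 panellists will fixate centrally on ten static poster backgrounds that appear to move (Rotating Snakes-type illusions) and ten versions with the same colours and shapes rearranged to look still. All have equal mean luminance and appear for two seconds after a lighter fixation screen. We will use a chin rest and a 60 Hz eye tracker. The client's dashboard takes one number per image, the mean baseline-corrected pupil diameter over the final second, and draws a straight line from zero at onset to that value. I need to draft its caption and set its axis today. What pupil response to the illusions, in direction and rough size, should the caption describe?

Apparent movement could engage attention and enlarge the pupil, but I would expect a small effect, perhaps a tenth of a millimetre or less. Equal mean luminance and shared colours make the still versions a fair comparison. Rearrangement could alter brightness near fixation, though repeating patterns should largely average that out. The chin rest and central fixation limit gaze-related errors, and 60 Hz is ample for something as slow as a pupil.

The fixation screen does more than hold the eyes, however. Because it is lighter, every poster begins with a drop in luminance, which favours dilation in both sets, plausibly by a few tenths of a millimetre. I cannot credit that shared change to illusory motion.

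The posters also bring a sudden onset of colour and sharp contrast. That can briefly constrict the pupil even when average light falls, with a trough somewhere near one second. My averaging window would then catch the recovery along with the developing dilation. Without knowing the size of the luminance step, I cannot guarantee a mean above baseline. Have I any grounds for thinking both sets will dip equally? Rearranging the elements changes them enough to abolish apparent motion, so it might change the early pupil response too. That could outweigh a small attention effect, and my window would catch only the aftermath.

I could not predict the outcome from the design. What is known comes from measuring pupils with such images: after about a third of a second, illusions tend to produce a constriction that starts to reverse near one second, while still versions dilate slowly. Over the full presentation, that leaves illusions near baseline and still versions roughly a tenth of a millimetre above it. The evidence is slight, and I cannot assign the cause to perception rather than contrast.

I will report full two-second traces on a −0.3 to +0.3 mm axis and write: "Illusions are expected to cause a small early constriction, then recovery, averaging near zero and below still versions. The final-second number misses this dip." In case our posters behave differently, I will compare the two sets around half a second in a short pilot.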